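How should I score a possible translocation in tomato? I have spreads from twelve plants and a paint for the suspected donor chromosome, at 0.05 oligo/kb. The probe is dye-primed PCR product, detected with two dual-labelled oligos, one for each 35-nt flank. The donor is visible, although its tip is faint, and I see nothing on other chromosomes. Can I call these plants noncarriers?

**Best answer:** Not yet, because a faint translocated tip could escape detection. Both PCR strands hybridize, presenting four different flanks, and you detect only two. Use four dual-labelled secondaries in the primers' colour: both flank sequences plus both reverse complements. Denature them with the probe and hybridize together overnight at 37°C. Expect brighter painting even though they can pair in solution. Validation across species is thin, so compare two against four at equal exposure. Score absence elsewhere only once that tip paints reliably in a known normal plant.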